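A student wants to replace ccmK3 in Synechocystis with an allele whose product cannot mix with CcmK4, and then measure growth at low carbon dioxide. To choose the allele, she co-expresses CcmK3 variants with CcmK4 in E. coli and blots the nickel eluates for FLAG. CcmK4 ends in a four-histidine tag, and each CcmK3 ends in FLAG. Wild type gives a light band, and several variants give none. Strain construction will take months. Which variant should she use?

Both tags are on C-termini, an arrangement that underreports association for this particular pair.

**Question 1. Why can she not yet choose among the blank variants?**

C-terminally tagged CcmK4 appears to be proteolysed, and less of it is recovered when CcmK3 is co-expressed. Same-end tagging also weakens the partner band. With wild type already near the detection limit, a modest defect looks like complete loss. She could spend months on a strain whose proteins still mix.

**Question 2. How should she repeat the measurement?**

The essential change is to move His to the N-terminus of CcmK4 while leaving FLAG on the C-terminus of CcmK3. She should establish this parent with wild-type genes first.

Each gene gets its own T7 promoter and terminator. She grows the cells at 37°C, induces with 0.2 mM IPTG for three to four hours, and captures the bait from the soluble fraction. In parallel, she processes cells expressing both His-tagged and FLAG-tagged CcmK4 as the standard for efficient mixing.

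The stained gel should show mainly intact CcmK4, possibly without a doublet because the monomers have similar masses. The blot should show a clear wild-type band below the control's intensity, since CcmK3 is a minority subunit. The benefit of moving the tag is known only qualitatively, so she should include her old construct to see it for herself. She then transfers the variants into the new parent and repeats the capture.

**Question 3. What result would justify building the strain?**

She needs a variant that is expressed, leaves bait recovery high, and loses the FLAG band while wild type remains clear on the same blot. If the bait disappears too, the variant may be aggregating with it, and the lane cannot establish incompatibility. Even a convincing candidate has only been tested for co-purification in E. coli, so its behaviour in native shells needs separate evidence.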